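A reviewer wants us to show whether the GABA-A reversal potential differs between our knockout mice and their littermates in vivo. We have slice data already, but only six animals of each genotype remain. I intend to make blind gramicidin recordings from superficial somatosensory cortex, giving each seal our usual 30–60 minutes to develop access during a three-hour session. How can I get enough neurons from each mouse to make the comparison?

In vivo cortical patches that will be usable open within about 10 minutes of sealing, provided the gramicidin is warm, fresh and at 80 μg/mL. Any still above 100 MΩ reportedly remain unusable, so your allowance would take 20–50 minutes per failure away from scarce animals.

Mix that concentration into 37 °C internal immediately before recording. After sealing, track series resistance with −10 mV steps, using Rs (MΩ) = 10/peak (nA). Collect data once it stabilizes under 100 MΩ, and replace the pipette if it has not crossed that line by minute ten.

Leave compensation off and correct voltages as Vm = Vcommand − 0.9 × I × Rs. Exclude cells whose reversal abruptly and permanently moves toward 0 mV, then compare genotypes with cells grouped by mouse.

Support for the cutoff is thin, so plot every Rs time course by genotype. Frequent failures call for new solution first. If either group's successes fall close to the limit, hold a few slow patches to see whether extra time yields anything usable.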